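How much of a measurement belongs to the material named on the tube? In a fat-cell lysate, much of the measured protein can be albumin from the isolation buffer. It persists through washing, and the cells contain so little protein that the carryover substantially exaggerates their contribution.

In dye-labelled virus-like particles, nearly all the fluorescence can belong to cellular vesicles collected with them. The chemistry attacks surface amines wherever it finds them. Both preparations retain a bystander that the assay cannot tell from the target.

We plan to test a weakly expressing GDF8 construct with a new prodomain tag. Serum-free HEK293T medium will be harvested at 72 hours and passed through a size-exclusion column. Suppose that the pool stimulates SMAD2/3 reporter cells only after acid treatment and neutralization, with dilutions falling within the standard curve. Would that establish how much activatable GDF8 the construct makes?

Again, an impure sample faces an assay with several possible triggers, and the scarcer the target, the more the others matter. Host proteins accompany GDF8 as vesicles accompany particles, while weak expression resembles the fat cell's low protein content. Even mock-purified medium can signal after acid, possibly because it contains latent TGFβ. The proposed result could therefore exaggerate the yield, or make an inactive construct seem functional.

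Albumin can be left out of a buffer, but this background is no added ingredient, so it must be measured. Credit the construct only with activity blocked by a selective antagonist.

1. Purify empty-vector medium, matching volume, concentration factor and fractions.
2. Keep sample, mock and buffer at pH 2.5 for one hour, then neutralize.
3. Assay below saturation with and without 100 nM GASP1, converting to concentrations before subtracting.
4. Check that resistant activity resembles the mock. If it dominates, purify further.
5. Verify activation without acid on reporter cells expressing the tolloid protease TLL2.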